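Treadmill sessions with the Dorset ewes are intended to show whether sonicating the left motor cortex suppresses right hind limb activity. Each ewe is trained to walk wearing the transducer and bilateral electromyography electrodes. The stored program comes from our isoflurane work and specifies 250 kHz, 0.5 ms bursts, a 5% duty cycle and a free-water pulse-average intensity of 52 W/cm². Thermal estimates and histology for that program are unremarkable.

A recording made straight from the stored program could pass off a startled ewe's movement as neuromodulation. Most awake sheep may react to it, despite their training and the clean safety record.

1. Multiply free-water intensity by 0.26 to allow for the skull. Our program gives about 13.5 W/cm² in situ.
2. Apply a ten-second test to every ewe, because anesthesia concealed her tolerance.
3. If she shakes her head or lurches, decrease intensity and repeat until she ignores it. Plan on about 5 W/cm² in situ, or 19 in free water. The evidence for that figure is slim, and she may need much less.
4. Enter her final value in the log and reuse it off target, so that the control has equal exposure.
5. Randomize on-target, off-target and no-ultrasound runs to avoid order effects, and film them to exclude unrelated movement.
6. Sonicate for one minute and express rectified amplitude in 30-second segments as percentage change from baseline. A reversible right-sided dip of several percent, absent in controls, confirms that the lower dose works.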